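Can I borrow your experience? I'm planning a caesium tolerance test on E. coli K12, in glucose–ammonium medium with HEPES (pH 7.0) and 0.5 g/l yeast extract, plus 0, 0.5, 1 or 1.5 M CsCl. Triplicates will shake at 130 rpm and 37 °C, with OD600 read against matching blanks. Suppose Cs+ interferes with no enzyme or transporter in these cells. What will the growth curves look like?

They should still get steadily worse with dose. I'd roughly expect normal growth without CsCl, a longer lag and slower growth at 0.5 M, little or very late growth at 1 M, and a flat line at 1.5 M.

Even if caesium itself is harmless, each CsCl gives two ions, so you're adding about 0.9, 1.8 and 2.7 osmoles per litre. That draws water out of the cells, and K12 already struggles near 1 M NaCl. The yeast extract supplies some osmoprotectants, but hardly enough to rescue the top dose. So I'd run NaCl and KCl series at matching osmolality, and attribute only inhibition beyond those to caesium.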